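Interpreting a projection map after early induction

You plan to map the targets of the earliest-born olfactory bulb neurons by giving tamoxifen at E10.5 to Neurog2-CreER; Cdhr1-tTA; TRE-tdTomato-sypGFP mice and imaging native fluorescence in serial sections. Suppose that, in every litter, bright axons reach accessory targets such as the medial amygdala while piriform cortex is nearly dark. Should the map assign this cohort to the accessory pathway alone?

Problem: That map would omit the main olfactory pathway. This reporter labels accessory bulb neurons and external tufted cells brightly, but shows main bulb mitral cells faintly and their axons hardly at all. The same drivers and timing reveal both accessory and main projections with ROSA26-TRE-mGFP.

Additional litters will reproduce the omission, and bright accessory axons do not establish that mitral axons can be seen. If the transgene is silenced in mitral cells, longer exposures will not recover them either.

Procedure:

1. Breed ROSA26-TRE-mGFP onto the same two drivers. Its membrane-bound label displays mitral axons, which a projection map requires.

2. Repeat the E10.5 induction at the same tamoxifen dose, and collect at the same age. Changing the induction could change which cells are captured and spoil the comparison.

3. Induce a positive control group for each reporter at E12.5, when mitral cells are abundantly tagged. To confirm that timing in your colony, you can count cell types across induction times with the directly Cre-dependent nuclear label of Tau-mGFP-nLacZ.

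4. Stain the mGFP sections with an antibody to GFP. Inspect the controls first, looking for mitral cell bodies and following their axons into the cortex. A dark target after early induction counts as evidence only with a reporter that clearly shows these axons in the control.

5. Compare the E10.5 brains at matched section levels, and keep both reporters in the analysis. The mGFP line yields lower counts of accessory and external tufted cells, whose cell bodies may be masked by bright fibers.

6. Concentrate the extra tracing on early cohorts. The lines broadly agree after E13.5 induction, show the same two small targets after E15.5, and give the same overall birth order.

Decision: Describe the red map as the projections detected with TRE-tdTomato-sypGFP, and build the E10.5 cohort's final map from both reporters.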